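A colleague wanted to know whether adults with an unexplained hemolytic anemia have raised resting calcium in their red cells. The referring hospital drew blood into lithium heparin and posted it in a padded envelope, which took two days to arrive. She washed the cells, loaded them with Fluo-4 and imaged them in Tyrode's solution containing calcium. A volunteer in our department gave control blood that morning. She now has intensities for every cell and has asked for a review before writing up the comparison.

The comparison needs new blood, because it cannot separate disease from two warm days in the post. Heparin at room temperature seems gentle, since it leaves plasma calcium available and pumps running. However, warm cells exhaust their glucose, lose ATP and become leaky to calcium, and their calcium extrusion probably weakens. Even healthy cells can then read high. Warm EDTA fails too.

The essential change is to collect into citrate-phosphate-dextrose-adenine (CPDA) and ship at 4°C. Either cold or CPDA can hold the resting signal for about three days, so using both gives some cover if cooling fails. Chelation in the tube barely changes the baseline once cells are back in calcium buffer.

She should repeat the work as follows.

1. Fill CPDA tubes to their nominal volume. Plain citrate lacks the glucose and adenine.
2. Refrigerate the whole blood promptly and send it quickly, padded away from the cold packs so it cannot freeze.
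3. Put healthy blood, drawn and handled identically, in every box.
4. Wash and load in buffer containing glucose and calcium. Restoring calcium can cause a brief overload, so run a time course and fix a reading time on the plateau.
5. Calculate percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. The cells that burst may be the abnormal ones.

Before the main collection, she should measure patient and control blood fresh and at 24, 48 and 72 hours, with intermittent shaking. She should divide each reading by that donor's fresh value and accept only delays whose drift is small beside the difference she seeks. This check matters because the evidence is limited to healthy blood, results from other labs are mixed, and diseased cells may deteriorate faster. Cold-sensitive disorders such as cryohydrocytosis need separate validation. If the signal is unstable, she should measure at the hospital or bring the patients here.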